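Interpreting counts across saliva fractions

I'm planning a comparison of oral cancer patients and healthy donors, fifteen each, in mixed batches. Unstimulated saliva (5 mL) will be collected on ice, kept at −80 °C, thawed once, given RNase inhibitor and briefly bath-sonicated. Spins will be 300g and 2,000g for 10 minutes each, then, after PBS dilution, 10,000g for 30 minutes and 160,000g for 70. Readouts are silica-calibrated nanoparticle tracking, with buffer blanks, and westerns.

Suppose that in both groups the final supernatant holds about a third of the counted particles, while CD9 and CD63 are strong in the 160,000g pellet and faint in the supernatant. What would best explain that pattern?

Your two readouts measure different things: tracking counts anything that scatters enough light, while the blots follow particular membrane proteins. I would first ask whether the spin could leave a third of ordinary vesicles behind. Roughly, a 100 nm vesicle with a density excess of 0.1 g/mL moves 3–4 mm per minute at 160,000g in cold buffer, or about 25 cm in 70 minutes, against a path of several centimetres. At 50 nm it covers only about 6 cm, but such vesicles are barely detectable by tracking. Your diluted saliva would need to be several times more viscous than buffer to strand many countable vesicles, which is unlikely after generous dilution and clearing.

Freezing and sonication could rupture or aggregate some vesicles. However, aggregates would pellet more readily, and membrane fragments large enough to count would generally retain their tetraspanins and still sediment. One thaw may alter yield, but it is unlikely to create this much slowly sedimenting material.

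Blot loading matters more. If you resuspend the pellet in roughly 100 µL and leave 20 mL of supernatant, a two-to-one particle split becomes a 400-fold concentration difference. With equal lane volumes, the supernatant would look faint even if its particles carried just as much CD9 and CD63. Equal protein loading also disadvantages it, because soluble salivary protein dominates.

The likeliest explanation is that most detectable tetraspanin-bearing vesicles pelleted, while the remaining counts are largely non-vesicular material, such as hydrated mucin and protein assemblies or lipid particles, plus some small or light vesicles. Buffer blanks and silica calibration cannot distinguish these, so the count does not mean you lost a third of your vesicles. That reading rests mainly on sedimentation. To make the blots support it, concentrate the supernatant and load equal proportions of each fraction.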